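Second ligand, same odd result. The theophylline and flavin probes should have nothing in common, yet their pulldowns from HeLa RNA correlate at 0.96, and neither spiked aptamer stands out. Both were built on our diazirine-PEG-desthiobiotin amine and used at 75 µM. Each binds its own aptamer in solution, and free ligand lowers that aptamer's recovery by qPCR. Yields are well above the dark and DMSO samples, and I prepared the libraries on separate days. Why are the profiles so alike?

Most likely both profiles reflect the preinstalled PEG-desthiobiotin the probes share. The tag or its linker appears to bind RNA weakly, and at 75 µM the diazirine can fix enough of those contacts to swamp specific capture. Dark and DMSO controls miss this because neither crosslinks. Competition suggests that aptamer recognition still works, but says nothing about how much other RNA comes down. Separate preparation days make library cross-contamination unlikely.

First check what you correlated. Raw counts from the same RNA can reach 0.96 through abundance alone, so compare each pulldown with input, then correlate the log enrichments. If the similarity vanishes, you are mostly recovering a sample of the input. If it persists, the shared tag probably has its own preferences.

The deciding experiment is to cap your amine as the acetamide and run it at the same concentration. If it reproduces the yield and profile, the scaffold is responsible. Also check both probes by LC-MS for leftover amine, whose positive charge could favour RNA labelling.

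If it is the scaffold, rebuild with a compact diazirine-alkyne close to the ligand, and click on desthiobiotin azide after crosslinking and precipitation. The extra steps can lose about half the material, but the tag is absent during irradiation. Lowering the dose of your current probes is worth trying meanwhile, though it may not restore selectivity.

Titrate each probe from about 0.5 to 75 µM, measuring its aptamer, the other aptamer and two abundant transcripts by qPCR. Fold the RNA with about 5 mM magnesium, and choose the concentration with the best selectivity, even if yield falls. Sequence triplicates with and without excess free ligand, calling hits by enrichment over a matched ligand-free probe plus competition. Flavins are photosensitisers, so check that free flavin isn't lowering recovery by damaging RNA or absorbing the UV.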